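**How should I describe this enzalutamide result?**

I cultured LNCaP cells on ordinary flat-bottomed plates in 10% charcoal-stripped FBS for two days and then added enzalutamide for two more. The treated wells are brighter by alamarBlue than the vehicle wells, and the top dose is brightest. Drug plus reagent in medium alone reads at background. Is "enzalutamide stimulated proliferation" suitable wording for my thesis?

**Best answer:** Only use that wording if cell counts or DNA also increase. In hormone-deprived monolayers, enzalutamide can brighten the assay while DNA and ATP remain steady or decline slightly. Each cell apparently turns over more dye, and your medium-only control cannot test for that.

Run matched DNA wells at every concentration. Correct for blanks, express both assays relative to vehicle in stripped serum, and compute R = relative fluorescence / relative DNA. If R stays above one across independent experiments, write "enzalutamide increased reducing activity per unit DNA."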